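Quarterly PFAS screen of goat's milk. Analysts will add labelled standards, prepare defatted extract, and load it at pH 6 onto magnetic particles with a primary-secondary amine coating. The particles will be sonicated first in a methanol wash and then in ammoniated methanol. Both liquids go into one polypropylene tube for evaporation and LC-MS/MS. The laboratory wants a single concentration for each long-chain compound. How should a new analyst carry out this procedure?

Follow the existing procedure. These particles give up long-chain PFAS on brief sonication in plain acetone, and methanol and acetonitrile release them as well. That causes losses when an organic wash is discarded. Here the wash joins the eluate, so anything released early is still measured.

1. Add the labelled standards before extraction, so that they correct for losses throughout preparation. Keep fluoropolymers away from samples to avoid contamination.
2. Load the particles and separate them magnetically, which leaves them ready for the solvents.
3. Sonicate in the methanol wash and transfer all of it to the collection tube, because it carries analyte.
4. Sonicate in ammoniated methanol and add that to the same tube. The division between the two liquids does not affect their total.
5. Evaporate, redissolve and measure the pool alongside a blank and spiked milk. These check contamination and corrected recovery, although they do not prove complete elution.

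There is no need to change solvent or measure the two liquids separately. Report one concentration per compound from the combined extract.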